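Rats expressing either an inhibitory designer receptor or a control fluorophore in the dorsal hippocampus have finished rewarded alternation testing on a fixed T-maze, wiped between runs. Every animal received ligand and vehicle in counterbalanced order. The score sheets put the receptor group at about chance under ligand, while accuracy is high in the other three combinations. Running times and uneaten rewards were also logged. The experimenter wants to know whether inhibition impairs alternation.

The usual approach is to test the virus-by-drug interaction on the stationary maze, and its weakness is that it can underestimate a deficit. To see when, consider how a correct choice arises.

A rat can alternate using room landmarks, direction, or the look, feel and smell of the arms. As a simple model, let s be the probability that landmarks or direction supply the answer, and let c be the probability that arm cues supply it when those fail. Otherwise the rat guesses, so accuracy is 1 − (1 − s)(1 − c)/2.

If partial silencing lowers s while c remains high, accuracy hardly moves. Wiping does not prevent this, since it addresses only odor. That is the reason to plan a pretrained condition in which the maze rotates unpredictably between runs while the start stays fixed in the room.

Here, however, the inhibited rats are already at about chance. Accuracy of one half requires both s and c to be near zero, so arm cues are rescuing nothing. Rotation has no hidden deficit to expose, and the ordinary analysis is right.

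1. Calculate each rat's percent correct under vehicle and under ligand, treating the rat as the unit of analysis.
2. Confirm that the virus groups had similar baseline accuracy.
3. Inspect running times and reward consumption, since sedation or poor motivation could also lower scores.
4. Run a mixed analysis of variance with virus between rats and drug within rats. The interaction separates inhibition from effects of the ligand itself.
5. Report the mean vehicle-minus-ligand difference in the receptor group, minus the same difference in controls, with its confidence interval.

A reliable interaction in the expected direction supports the conclusion that inhibition impairs alternation. It does not identify which cues the rats normally use, but the question asked needs no further testing.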